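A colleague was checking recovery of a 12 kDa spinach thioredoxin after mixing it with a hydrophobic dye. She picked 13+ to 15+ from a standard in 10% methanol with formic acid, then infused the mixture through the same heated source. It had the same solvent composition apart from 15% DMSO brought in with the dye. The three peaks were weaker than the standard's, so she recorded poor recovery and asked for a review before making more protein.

First spray the standard with 15% DMSO and view every charge state. The missing signal may simply sit at higher m/z. Low volatility does not ensure extra charging: 5–15% DMSO can reduce it, even for acid-denatured protein, and at her concentration a loss of two or three charges is plausible. Experience differs between laboratories, so let this control settle it.

Look around 11+ to 13+, select the adjacent trio with the greatest summed intensity, and remeasure the sample and matched standard on those peaks. Until then, poor recovery is unproven.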